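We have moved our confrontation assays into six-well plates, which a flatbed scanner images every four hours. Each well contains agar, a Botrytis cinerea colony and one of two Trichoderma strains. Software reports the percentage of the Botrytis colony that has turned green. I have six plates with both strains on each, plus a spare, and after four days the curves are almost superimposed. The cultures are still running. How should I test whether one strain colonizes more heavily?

The usual analysis compares the areas under those curves, but it inherits the weakness of any photograph. Green pixels record where Trichoderma is visible, mostly where it has sporulated. They do not measure how dense it is or pick out colourless hyphae running along the agar under Botrytis. Frequent scanning cannot recover that information, so count Trichoderma DNA in whole colonies.

1. Take a final scan and mark each Botrytis outline.
2. Section the spare cultures vertically through the contact zone. Buried invasion depends on the host and has been examined in few pairings, so check yours.
3. At one time point, lift all the mycelium inside each outline, including the overgrowth and the layer against the agar. Leave outside Trichoderma behind. Take most care here, because a shallow scrape or plug can lose the very growth the scanner missed.
4. Weigh, freeze and homogenize each well's material separately, and extract DNA from a weighed portion.
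5. Run absolute qPCR with Trichoderma-specific primers whose target has the same copy number in both strains. Confirm that pure Botrytis DNA gives no signal, and dilute some extracts to check for inhibition.
6. Fit Cq = a + b × log10(copies) to a tenfold series of a known standard. Efficiency, 10^(−1/b) − 1, should be about 90–110%.
7. Calculate copies per colony as 10^((Cq − a)/b) × dilution factor × (elution volume/template volume) × (harvest mass/extracted mass). Use this total, because Trichoderma's share of the DNA also climbs when Botrytis declines.
8. Average the log10 totals for each strain within each plate, and run a paired comparison across the six plates. A mean difference d is a 10^d-fold change.

Record sporulation, as spores and dead cells contribute copies. Your curves remain useful for describing visible spread, and neither measurement alone shows that Botrytis was killed.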